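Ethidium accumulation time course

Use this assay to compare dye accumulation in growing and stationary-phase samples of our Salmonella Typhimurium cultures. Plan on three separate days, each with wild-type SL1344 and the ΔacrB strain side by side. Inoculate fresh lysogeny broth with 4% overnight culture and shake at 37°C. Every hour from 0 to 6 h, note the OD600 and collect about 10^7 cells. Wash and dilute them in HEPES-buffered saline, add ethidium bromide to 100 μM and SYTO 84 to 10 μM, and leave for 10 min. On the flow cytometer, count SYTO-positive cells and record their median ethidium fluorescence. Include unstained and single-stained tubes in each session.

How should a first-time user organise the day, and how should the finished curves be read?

I picture a cell leaving warm broth, being washed and sitting in dye without food. Could it lose its pumping power or its growing-phase character? Internal reserves should sustain the proton gradient through a brief wash and ten minutes of staining, while extensive envelope remodelling takes longer. I'd only worry if tubes queued for much longer.

I also wonder about the cell exhausting LB's usable nutrients. That is how stationary phase arises in these cultures, though, and both strains experience it together, so it belongs to the comparison being made.

I'd prepare buffer, dyes and labelled tubes first, then set the cytometer using the controls, leaving headroom for bright mutant cells. Each hour I'd read the OD, recalculate the volume for 10^7 cells, wash immediately and stagger staining so each tube is read at ten minutes. Settings stay fixed, with a SYTO gate wide enough for small stationary cells.

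I'd plot each day's medians and mutant-to-wild-type ratios beside the growth curves. I expect wild type to stay low, while ΔacrB peaks around 1–2 h and falls towards it as growth slows. The gap shows how much AcrB limits accumulation. Its narrowing is consistent with reduced dye entry and doesn't show that pumping has stopped.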